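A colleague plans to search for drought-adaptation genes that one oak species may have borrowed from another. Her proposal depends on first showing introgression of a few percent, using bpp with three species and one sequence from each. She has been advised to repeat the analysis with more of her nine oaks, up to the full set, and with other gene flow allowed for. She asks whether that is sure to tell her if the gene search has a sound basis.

No, although it can expose a fragile premise. A triplet alone hides reversals, since decisive support for weak introgression can vanish when species or other modelled events change. That is known from fly coding data, and oaks shouldn't be presumed immune. The extra runs cannot identify the true verdict, and may all share a bias. She should still fit three, about five and all nine species, the larger sets with and without other major events. If verdicts conflict, the event is unresolved. She should build on it only if support survives throughout and holds on reserved loci.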